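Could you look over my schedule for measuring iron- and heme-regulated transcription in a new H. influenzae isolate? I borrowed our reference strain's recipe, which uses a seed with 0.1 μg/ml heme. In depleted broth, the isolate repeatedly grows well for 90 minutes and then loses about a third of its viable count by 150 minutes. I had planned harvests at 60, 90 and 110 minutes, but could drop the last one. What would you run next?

Correct the seed culture first, trying about 2 μg/ml heme. Dropping the last harvest will not rescue the experiment. A sensitive strain can already yield RNA too variable for Q-PCR when its counts are highest, probably because its heme reserves dwindle before it loses viability. Your decline therefore puts the 60- and 90-minute samples in question too.

Begin with parallel seeds at 0.1, 2 and one or two other heme concentrations in μg/ml. Use brain heart infusion containing 10 μg/ml NAD, and incubate for two hours at 37°C. Give the cells one wash in phosphate-buffered saline with 0.1% gelatin, then transfer them at about 2 × 10⁷ CFU/ml to broth with NAD, 150 μM deferoxamine and no added heme.

Plate every half hour through at least 150 minutes. If a small fall keeps appearing, continue to distrust the harvests that precede it.

Extract RNA from independent cultures at all three times, and compare both total yield and target transcript yield. Do not skip 60 minutes. There is little evidence on how early the trouble begins or how large it gets, and you cannot predict Ct scatter from colony counts.

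Next, restore iron and heme to part of each culture. You should see hitA, tbp1 and hxuC rise severalfold or more during depletion and fall after restoration, with ompP2 unchanged. Subtract gyrA Ct from each target Ct to get ΔCt, subtract replete from depleted ΔCt to get ΔΔCt, and calculate 2^(−ΔΔCt).

Keep the lowest seed concentration that maintains viability, gives repeatable RNA and shows clear regulation. Check it again if you change medium.

Finally, if you compare this isolate with your reference strain, seed both at a concentration that both tolerate. A richer seed may lessen secondary stress responses, which could otherwise pass for a difference between strains.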